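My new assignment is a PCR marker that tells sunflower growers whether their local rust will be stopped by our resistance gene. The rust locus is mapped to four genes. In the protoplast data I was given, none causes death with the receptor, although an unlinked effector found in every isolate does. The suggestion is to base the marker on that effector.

A marker for something every isolate carries cannot separate them. The locus may encode a suppressor, which those pairings could not reveal because nothing was triggering death. Before designing primers, I will retest both alleles of each gene with receptor alone and with receptor plus a fixed dose of effector, including receptor-free controls. If only the colonising allele restores viability, and neither changes the baseline, that difference becomes my marker target. It must still predict infection across our isolates before any grower relies on it.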